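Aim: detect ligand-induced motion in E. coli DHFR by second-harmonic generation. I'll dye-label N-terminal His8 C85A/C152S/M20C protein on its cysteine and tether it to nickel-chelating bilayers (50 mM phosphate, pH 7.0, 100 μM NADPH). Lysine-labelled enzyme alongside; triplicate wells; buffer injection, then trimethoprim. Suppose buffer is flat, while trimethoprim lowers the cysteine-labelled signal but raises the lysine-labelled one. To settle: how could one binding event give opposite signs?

Second-harmonic intensity depends on the number of dyes at the surface and on their net orientation. Tethering through the His tag aligns the protein, allowing the dye contributions to add coherently. In the usual polarisation geometry, a dye moving towards the surface normal raises the signal, while one tilting away lowers it. Changes in the spread of angles also matter. The sign therefore belongs to the probe and its attachment site.

One concern is that the tag and substitutions make the cysteine construct behave abnormally. To explain the reversal, they would have to substantially alter its fold or response to binding. Terminal tags and the C85A/C152S pair are generally well tolerated by DHFR. M20C with a dye attached deserves more attention because it lies in the loop covering the active site, and it could shift rates or loop equilibria. However, a trimethoprim response is consistent with an intact pocket, and opposite signs require no impairment. Activity measurements on the labelled protein would matter mainly for claims about native loop motion.

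Another possibility is that the falling signal reflects protein leaving the bilayer. The flat buffer trace argues against loss caused by injection, and trimethoprim is a poor competitor for a His8 tether. General detachment should also lower the signal from both preparations, so this is unlikely.

The likeliest explanation is that the two labels report different parts of the same binding-induced rearrangement. The dye at residue 20 follows the Met20 loop and, in the usual geometry, tilts on average away from the normal or becomes less ordered. The lysine signal sums dyes at several other sites, whose net alignment shifts towards the normal, possibly with some reorientation of the whole tethered protein. Opposite signs are thus fully consistent with one binding event, although they do not specify the size or path of the motion.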